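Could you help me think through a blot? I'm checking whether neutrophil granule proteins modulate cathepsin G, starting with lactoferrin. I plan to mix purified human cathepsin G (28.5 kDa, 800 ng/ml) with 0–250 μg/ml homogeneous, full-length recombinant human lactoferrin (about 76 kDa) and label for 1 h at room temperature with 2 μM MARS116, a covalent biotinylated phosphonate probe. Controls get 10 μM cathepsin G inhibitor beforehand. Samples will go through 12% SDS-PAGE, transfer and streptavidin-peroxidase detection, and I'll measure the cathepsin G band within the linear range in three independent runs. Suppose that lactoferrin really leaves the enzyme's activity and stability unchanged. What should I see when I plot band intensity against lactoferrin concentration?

You should see a flat line. The cathepsin G band at about 28.5 kDa should have the same intensity from 0 to 250 μg/ml lactoferrin, within run-to-run scatter. If you normalise each blot to its lactoferrin-free lane, the points should cluster around 100%, while the inhibitor controls should be at or near background.

MARS116 attaches covalently to the active-site serine, placing one biotin on each enzyme molecule that reacts. You have about 28 nM enzyme and 2 μM probe in every tube, a roughly 70-fold probe excess. With the same amount of active enzyme, the same reactivity and the same hour of labelling, each lane receives the same amount of biotinylated cathepsin G. Measuring within the linear range then gives equal band intensities.

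The top lactoferrin dose is about 3.3 μM, more than 100 times the enzyme concentration, so it is reasonable to ask whether even slight labelling of lactoferrin could inflate the signal. To do that, the labelled material would have to run with cathepsin G. Your lactoferrin is homogeneous and full length, and a 12% gel separates 76 kDa from 28.5 kDa very well. Any probe it picked up would appear much higher on the blot, outside the area you measure. It would take a labelled fragment of just the right size to interfere, and there is little reason to expect one from this preparation. Nor should lactoferrin appreciably deplete the probe, since that would require a large fraction of it to react, whereas these phosphonates react efficiently only with suitable serine protease active sites.

Plot the three runs as individual points with their mean at each concentration. The fitted slope should be indistinguishable from zero, and a faint band near 76 kDa, should one appear, would not change that reading.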